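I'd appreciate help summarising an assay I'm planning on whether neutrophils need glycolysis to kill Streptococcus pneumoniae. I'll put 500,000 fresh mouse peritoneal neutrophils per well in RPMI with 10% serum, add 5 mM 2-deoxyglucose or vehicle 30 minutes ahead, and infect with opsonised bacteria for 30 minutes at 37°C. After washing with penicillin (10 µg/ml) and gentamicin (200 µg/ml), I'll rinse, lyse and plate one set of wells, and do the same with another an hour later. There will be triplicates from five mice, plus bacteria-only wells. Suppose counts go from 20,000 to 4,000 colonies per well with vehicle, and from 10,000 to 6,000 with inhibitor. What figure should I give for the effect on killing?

I'll start with what each pair of counts measures. With vehicle, 20% of the starting bacteria survive the hour, and with inhibitor 60% do. Treated as exponential decay, that gives rates of roughly 1.6 and 0.5 per hour, or half-lives of about 26 and 80 minutes.

Could the unequal starting loads distort this? They amount to one viable colony-forming unit per 25 neutrophils versus one per 50, so killing capacity is unlikely to be saturated in either group. Killing also proceeds during the 30-minute infection, which makes the first count uptake minus early killing. At these rates, with steady uptake, I'd estimate that roughly 30% of ingested bacteria are already dead with vehicle and 12% with inhibitor. That affects an uptake estimate, but dividing each final count by its own baseline still measures subsequent killing.

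I also wonder whether 2-deoxyglucose simply kills the neutrophils. Exposure lasts only about two hours, and 5 mM inhibitor competes with roughly 11 mM glucose in standard RPMI, so I expect impaired metabolism with little death. Moreover, cells that became leaky or detached would lose their bacteria to antibiotics or rinsing. That would look like better killing, whereas the inhibitor wells retain a larger fraction. Cell death is therefore a poor explanation for this difference.

I'd report that killing over the hour fell from 80% to 40%, a drop of 40 percentage points, equivalent to threefold higher bacterial survival. Calculate this within each mouse from the averaged triplicates, and take the confidence interval from the five paired comparisons. Report the halved starting count separately as fewer viable cell-associated bacteria, consistent with reduced uptake. The result supports a substantial contribution of glycolysis to killing, although the remaining 40% need not be independent of it, because inhibition is probably partial.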